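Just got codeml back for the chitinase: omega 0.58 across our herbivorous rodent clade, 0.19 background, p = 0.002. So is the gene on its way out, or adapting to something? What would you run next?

My bet is relaxed constraint, since herbivores eat little chitin and acidic chitinase has been lost repeatedly in plant-eating mammals. But your test only shows that omega differs. An average of 0.58 could reflect weaker purifying selection throughout, a mix of dead and conserved copies, or, less likely, a few adapting sites.

First inspect the sequences for premature stops, frameshifts, broken splice sites and changes to the catalytic residues. Use the unfiltered genomic sequences, because annotation and alignment pipelines can hide lesions, and confirm any hits in raw reads. Check orthology with a gene tree too, as rodents have several similar chitinases and inactive chitinase-like proteins.

Then run RELAX in HyPhy with the herbivores as test and the same background as reference. A significant K below 1 supports relaxation, while K above 1 indicates intensified selection. One lineage can drive that shared K and hide an opposite shift in another, so also test each major subclade with enough branches against the same reference, leaving the other herbivores unlabelled. If directions conflict, report them separately. Pair RELAX with BUSTED, allowing synonymous rate variation, or with codeml's branch-site test, and inspect the alignment behind any positive signal.

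Relaxation with disabling mutations means the gene is being lost in those species, so rerun without them to see whether the intact copies are relaxed too. Intact genes with well-supported positively selected sites favour adaptation. If neither test is decisive, look at stomach expression or enzyme activity, since an intact gene can still be silent.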